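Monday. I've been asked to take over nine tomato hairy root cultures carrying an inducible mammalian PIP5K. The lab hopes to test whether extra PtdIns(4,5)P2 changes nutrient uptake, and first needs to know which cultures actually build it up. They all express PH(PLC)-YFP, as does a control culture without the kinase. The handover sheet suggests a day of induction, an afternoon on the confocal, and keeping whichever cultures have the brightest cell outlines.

What would a dim outline tell me? In Arabidopsis roots, this probe can sit in the cytosol while PtdIns(4,5)P2 soars. Competition from native proteins and fast turnover are possible explanations, but neither is established. I don't know whether tomato does the same, and spare probe or a salt response wouldn't settle it. I could throw out the strongest culture, so I need to measure the lipid in all nine.

First, I'll set up at least three induced and three mock samples of matched root tips per culture, including the control.

Second, I'll borrow the seedling recipe of 10 µCi of ³²P-orthophosphate per sample for about 20 hours, checking that it labels these roots adequately. Extraction, thin-layer chromatography and phosphorimaging follow. If I can't get isotope access, I'll arrange phosphoinositide mass spectrometry.

Third, I'll work out PtdInsP2 and PtdInsP as shares of all labeled phospholipid, plus the ratio of the first to the second. For each of those three numbers, I'll divide induced by mock.

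Fourth, a culture stays if its PtdInsP2 and ratio repeatedly rise more than the control's, and it looks like the control when uninduced. I'll start at twofold, which is only a working guess, and revise that once I see the scatter.

Fifth, I'll try several doses and durations on the keepers, expecting substrate to drop as product grows. I want the briefest treatment that works, since Arabidopsis roots can show damage within 12 hours.

For backup, I'll add PH(FAPP1) in red and see whether its membrane/cytosol ratio falls. That would show PtdIns4P being used, without quantifying the product. Comparing the YFP pictures with my lipid numbers will reveal whether that probe works here.

I must remember that my plates won't separate isomers, that extracts blur differences between tissues, and that altered uptake might come from losing PtdIns4P.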